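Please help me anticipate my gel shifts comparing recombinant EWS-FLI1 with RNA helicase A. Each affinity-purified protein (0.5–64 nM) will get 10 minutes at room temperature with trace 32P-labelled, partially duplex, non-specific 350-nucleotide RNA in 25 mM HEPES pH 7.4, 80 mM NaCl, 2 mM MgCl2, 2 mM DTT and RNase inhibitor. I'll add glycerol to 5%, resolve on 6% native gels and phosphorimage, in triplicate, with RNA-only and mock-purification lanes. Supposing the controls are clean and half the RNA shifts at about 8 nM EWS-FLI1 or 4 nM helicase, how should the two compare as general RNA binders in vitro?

The 80 mM NaCl stands out, because non-specific RNA binding is partly electrostatic and strengthens as salt falls. Counting HEPES and MgCl2, however, your ionic strength is roughly 100 mM, which is ordinary for a gel shift and only modestly below the physiological 150 mM or so. Raising it might weaken binding severalfold, and not necessarily equally for both proteins, but would be unlikely to abolish a low-nanomolar interaction. Both proteins also see the same buffer, and backbone contacts are a real part of the general RNA binding you want to measure.

With clean controls, both are therefore strong RNA binders of comparable apparent affinity. Expect the free RNA band to fade over similar ranges, with EWS-FLI1 about one twofold dilution behind the helicase, and most RNA shifted by 32–64 nM. Report 8 and 4 nM as apparent half-saturation values, since a 350-nucleotide RNA offers multiple sites. The helicase's twofold edge is small enough to reflect differences in active protein fraction, so EWS-FLI1 binds this RNA about as well as the helicase does.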